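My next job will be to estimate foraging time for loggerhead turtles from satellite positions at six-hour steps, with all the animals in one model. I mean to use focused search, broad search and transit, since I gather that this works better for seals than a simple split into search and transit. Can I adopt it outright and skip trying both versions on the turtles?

No, I need my own comparison. In grey and harbour seals at two-hour steps, a lone search state leaves some slow, winding movement in transit, and adding another increases labelled search very unequally among individuals. I'm changing both the species and the time step, and the effect hasn't been established for either change. If I request three states I'll get three, so merely obtaining them tells me little.

I'll fit pooled hidden Markov models with two and three states to identical tracks, with gamma step lengths and zero-mean wrapped Cauchy angles. For each, I'll decode the best of 25 random starts by Viterbi. After looking at BIC and the fitted distributions, I'll turn to what decides the matter: each turtle's search share under the two fits, and a map of the intervals they disagree on. Any search will go down as putative foraging.

Unchanged conclusions mean I stay with two states. Changed conclusions with slow, winding relabelled stretches mean I adopt three and keep the two searches separate. If the stretches don't look like search, or I can't judge them, I'll present both budgets.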